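When does a number measure what its label says? "Fluid retained", calculated as drink minus urine, includes water lost in stool. Concentrated milk drinks can increase that loss, so the score favours them unless stool is measured for each drink.

"Tumor volume", taken with calipers on a mouse's cheek, includes surrounding muscle. A tiny tumor can read as substantial, and repeating the measurement preserves the error. Each label conceals a second contributor.

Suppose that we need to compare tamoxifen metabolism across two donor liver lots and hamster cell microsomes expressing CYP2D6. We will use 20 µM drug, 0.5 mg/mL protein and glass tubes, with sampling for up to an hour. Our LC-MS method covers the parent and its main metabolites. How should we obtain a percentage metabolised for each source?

"Drug consumed" is another total with several contributors, and any left unmeasured are assigned to the named one. Non-metabolic loss can dominate a small signal, as muscle does, and vary between samples, as stool does. Undercorrecting it makes a source look too active.

This loss can differ between preparations by tens of percentage points, even in glass at matched protein, for unknown reasons. A borrowed no-NADPH control can create the entire apparent turnover and supports no provisional value.

1. Incubate all three sources with and without NADPH, alongside a microsome-free blank.
2. Measure parent at zero and every sampling time, extracting identically.
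3. Within each source, calculate 100 × (parent without NADPH − parent with NADPH) / starting parent.
4. If background or scatter rivals depletion, quantify background-corrected metabolites against authentic standards and report conversion as a lower bound.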